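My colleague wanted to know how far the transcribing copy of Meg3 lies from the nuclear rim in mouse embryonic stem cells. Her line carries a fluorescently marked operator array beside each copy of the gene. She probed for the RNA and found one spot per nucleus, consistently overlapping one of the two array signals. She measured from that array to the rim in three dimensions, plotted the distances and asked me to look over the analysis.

My concern with a solitary RNA spot would be that transcripts sometimes accumulate away from both alleles, giving a false gene position when nothing marks the DNA. In her images, however, the arrays mark both loci, and the RNA consistently overlaps one of them. That establishes the coincidence for this transcript in these cells. She also took her coordinates from the DNA marker, using the RNA only to choose the active copy. No further hybridization is needed, and I told her to report the distances as active allele positions.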